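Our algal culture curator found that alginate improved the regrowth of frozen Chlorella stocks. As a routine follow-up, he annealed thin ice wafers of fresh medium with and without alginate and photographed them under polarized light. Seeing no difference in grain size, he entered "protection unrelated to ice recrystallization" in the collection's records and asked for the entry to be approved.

Approval should wait, because the wafers contained no algae. Cells can bring out inhibition that an additive lacks alone, although this is not established for Chlorella. He should compare alginate plus washed algae against algae in medium, both at stock density, beside his original pair, with three independent replicates. If alginate clearly shrinks the grains with algae present, and by a greater proportion than without them, inhibition remains a possible contributor to protection. Until then, the entry should read, "Alginate alone showed no detectable inhibition, and activity with cells is untested."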